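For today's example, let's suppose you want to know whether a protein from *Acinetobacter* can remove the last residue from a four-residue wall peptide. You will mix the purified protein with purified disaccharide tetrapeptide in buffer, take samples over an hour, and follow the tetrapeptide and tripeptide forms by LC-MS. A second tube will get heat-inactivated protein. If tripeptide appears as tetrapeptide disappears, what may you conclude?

Notice that the tube holds one defined substrate, with no cells and no wall. That is what makes this measurement easy to interpret.

If these peaks came from a mutant's cell extract, I would slow you down. In *Acinetobacter baumannii*, the fragment pool tilts toward tetrapeptide when the carboxypeptidase ElsL is missing, and also when the transpeptidase LdtAb is missing, in that case probably because the wall sheds different material. You would need to look for UDP-MurNAc-tetrapeptide and perhaps analyze the sacculi.

But here you chose the starting material yourself. Nothing else supplies fragments, and nothing makes nucleotide precursors, so those checks have no job to do. Any new tripeptide must come from the tetrapeptide you added.

So do the ordinary enzymology. Confirm the product's mass, plot both compounds against time, and take the rate from the early, linear part of the curve. If tripeptide grows at the expense of tetrapeptide, and the heated control stays flat, conclude that your protein has L,D-carboxypeptidase activity on this substrate.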